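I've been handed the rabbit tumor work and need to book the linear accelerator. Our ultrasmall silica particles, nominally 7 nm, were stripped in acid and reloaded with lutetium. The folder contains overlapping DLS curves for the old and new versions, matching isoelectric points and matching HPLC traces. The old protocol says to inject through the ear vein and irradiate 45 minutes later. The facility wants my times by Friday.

I'm tempted to copy the 45 minutes, but nothing in this folder measures clearance. We're right at the renal filtration threshold, and DLS could hide a shift of a nanometer or two. If reloading cost us the smallest particles, I might irradiate rabbits whose blood is still full of sensitizer. That's a hypothesis with little evidence behind it, so I need measurements.

I'll request Taylor dispersion with ICP-MS on both versions in one session. After fitting summed Gaussians to set fragments aside, I'll use capillary radius, mean arrival time and variance in D = r²t/(24σ²), then thermal energy and viscosity in d = kT/(3πηD).

Even identical diameters won't spare me the animal work. Each version needs at least three tumor-bearing rabbits per point, at treatment dose: 45 minutes, 1, 4 and 24 hours and 7 days. I'll assay metals in blood, tumor, kidneys, liver, spleen and whatever the beam crosses.

I want blood and nearby tissue low with tumor still high, and I'll add samples if clearance happens in a gap. The booking stays open until then.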